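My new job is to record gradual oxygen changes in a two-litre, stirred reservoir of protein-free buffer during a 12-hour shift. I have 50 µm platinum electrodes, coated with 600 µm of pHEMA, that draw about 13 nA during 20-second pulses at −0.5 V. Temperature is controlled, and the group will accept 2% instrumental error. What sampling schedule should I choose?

Using up the sample's oxygen is the familiar worry, but nanoamperes won't dent two litres. The probe itself, though, is on the receiving end of every measurement. Anything irreversible in that process accumulates, so collecting more points can buy me a worse answer.

For this assembly, the known result is growing current magnitude, with the mechanism still unproven. Reading every 2 minutes would add around a third during my shift, and I'd report oxygen that wasn't there.

I'll therefore ration pulses instead of just waiting for replenishment. At roughly 0.1% each, 2% permits 20 over 720 minutes, or one every 36 minutes at most. That rate rests on thin evidence, so I'll leave a margin and read hourly. First I'll rehearse all 12 hours with three sensors at constant oxygen, averaging the last 5 seconds of each pulse. If the fitted gain exceeds 2%, I'll space the readings further apart.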